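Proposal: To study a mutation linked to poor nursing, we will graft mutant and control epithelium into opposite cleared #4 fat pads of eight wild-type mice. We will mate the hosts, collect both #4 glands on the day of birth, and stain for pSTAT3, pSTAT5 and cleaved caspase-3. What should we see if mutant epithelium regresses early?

Review: Examining a single position invites an objection, since a healthy part can conceal failure elsewhere. That requires the part to be standing in for others. In a whole-body mutant it often is: thoracic #3 glands can involute while #4 markers stay normal, and the cause of poor pup growth is missed.

Here, however, the only mutant epithelium is in the graft, and you are collecting it. The thoracic glands are wild type and cannot answer your question. Early regression should appear as fewer alveoli, more pSTAT3 and cell death, and less pSTAT5 than in the opposite graft. Collect #4 alone, as proposed, and compare sides within each host.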